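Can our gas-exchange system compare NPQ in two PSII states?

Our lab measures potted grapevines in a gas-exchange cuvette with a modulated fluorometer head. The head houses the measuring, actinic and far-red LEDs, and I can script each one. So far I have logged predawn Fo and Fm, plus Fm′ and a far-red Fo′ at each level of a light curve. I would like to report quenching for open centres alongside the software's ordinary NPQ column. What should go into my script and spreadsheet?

Before trusting the Fo′ column, find out whether switching on far-red changes the strength of your measuring beam. In some fluorometers it rises slightly, so Fo′ reads high although the leaf has not changed. Since quenching lowers minimum fluorescence only a little, an error of a couple of percent can erase a sizeable share of it. I don't know whether your head does this, but you can easily test it.

Put an inert fluorescent standard in the cuvette, keep your vine settings, and cycle the far-red. Work out g as the signal with far-red divided by the signal without. Repeat with a non-fluorescent blank to reveal any additive offset. A vine leaf is unsuitable because far-red really does open its centres.

Have the script take dark-adapted Fo and Fm, then apply several red-only intensities so that chloroplasts stay put. End each with the actinic light off and about ten seconds of far-red for Fo′. Next log F′ and immediately flash for Fm′. Finish with flashes every 30 seconds through five minutes of recovery.

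In the spreadsheet, first divide all values collected under far-red by g, skipping this if g is one. Next subtract a fixed photosystem I contribution throughout. It varies with the detection band, so measure it or explore values near 30% of Fo. Then use:

NPQopen = (Fo/Fo′ − 1) × Fm/Fo

NPQclosed = Fm/Fm′ − 1

Ignore any Fo′ that the software computes from Fm′, because it presupposes identical quenching in both states.

Some NPQ may fade during reopening, so also fit a line to Fm/F′ − 1 versus NPQclosed. The open reading precedes the closed one by under a second, so fading cannot make it look less quenched. Leave out points under actinic light, since centres must be equally and almost completely open. Fit leaves individually, because photoinhibition and state transitions can shift intercepts, and repeat for recovery. The slope should agree with NPQopen/NPQclosed, and the intercept should lie near Fm/Fo − 1.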